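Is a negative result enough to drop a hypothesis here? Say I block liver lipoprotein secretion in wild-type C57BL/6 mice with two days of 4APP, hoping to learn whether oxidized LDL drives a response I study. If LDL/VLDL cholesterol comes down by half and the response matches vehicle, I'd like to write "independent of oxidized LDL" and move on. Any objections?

That sentence requires evidence that oxidized LDL went down, and cholesterol doesn't supply it. The amount in circulation depends on how much LDL there is and how oxidized it is. In your strain, 4APP moves those measurements in opposite directions: you get half the cholesterol, and isolated LDL with nearly twice the lipid oxidation per milligram of protein. The implication is that your two groups may well have similar totals, in which case matching responses say nothing against your hypothesis.

The first thing to try as a depletion test is a drug-versus-vehicle comparison per volume of plasma. Collect with antioxidant, start from identical volumes, and dilute them by the same factor until the assay responds linearly. Capture apolipoprotein B and detect with E06, which recognizes oxidized phospholipids. Don't skip the dilution, because a full capture surface hides differences in particle number. Don't normalize to apoB either, as that cancels them out.

Then see whether the signal falls clearly less than cholesterol. If so, cholesterol gave you an inflated picture of depletion. On the evidence you describe, leave "independent of oxidized LDL" out of the paper.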